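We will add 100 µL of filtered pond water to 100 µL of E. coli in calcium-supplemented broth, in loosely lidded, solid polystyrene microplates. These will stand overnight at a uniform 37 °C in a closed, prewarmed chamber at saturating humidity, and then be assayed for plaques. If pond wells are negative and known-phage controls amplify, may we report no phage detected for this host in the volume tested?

Reviewer's comment: Small cultures under a loose cover made me check where their water could go. Appreciable loss needs either drier air to take up vapour or a permeable floor to drain through. Loosely lidded filter plates resting on a sample can offer both routes, which is probably why their wells shrink and yield less phage, making negatives doubtful.

Neither route is available in this proposal. Solid polystyrene cannot drain, and saturated air at the culture's own temperature takes up next to no water. The sample is also pipetted straight in, so you know how much the host has met.

The conclusion is sound as worded. Keep the ordinary lids, and report the host strain and the total volume screened.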